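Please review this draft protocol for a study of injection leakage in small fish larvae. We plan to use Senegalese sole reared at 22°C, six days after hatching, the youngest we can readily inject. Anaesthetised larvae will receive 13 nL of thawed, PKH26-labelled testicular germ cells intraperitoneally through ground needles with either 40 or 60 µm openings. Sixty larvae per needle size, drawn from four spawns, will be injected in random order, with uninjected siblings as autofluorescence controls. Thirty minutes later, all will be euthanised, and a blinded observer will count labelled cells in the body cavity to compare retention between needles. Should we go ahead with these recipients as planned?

The first consideration is whether the dose fits the animal. A six-day sole larva is roughly 3 to 4 mm long and weighs a few tenths of a milligram, so 13 nL is a few per cent of its body volume, equivalent to a droplet 0.3 mm across. That is substantial for the abdomen and may drive some fluid back through the puncture. However, it is of the order used for germ-cell transfer into small marine larvae, both groups receive the same volume, and backflow is the subject of the study.

Next come the needles. Germ cells of about 10 µm pass through either opening, while the larger opening has 2.25 times the area, giving a plausible difference in leakage. Even a 60 µm tip is small beside an abdomen several hundred micrometres across. With sixty larvae per group, a difference of about half a standard deviation is detectable, and random order spreads cell settling and operator drift across both needles.

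The strongest objection to such young recipients is their fragility, since handling can cause heavy losses over the following days. That would matter for a colonisation study, but these larvae are needed for only thirty minutes. Pressure-driven leakage should occur within seconds to minutes and will be captured, whereas cell division, directed migration and rejection take hours to days. Metamorphosis is also still several days away, so it will not alter the anatomy during the measurement.

Counting should be practical through so thin a body wall. The uninjected siblings show the gut and pigment background, appreciable transfer of PKH26 to host cells is unlikely within half an hour, and blinding protects the comparison from observer bias.

The larvae's age and size therefore pose little risk to this short-term comparison of retention. The study should go ahead with these recipients as planned.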